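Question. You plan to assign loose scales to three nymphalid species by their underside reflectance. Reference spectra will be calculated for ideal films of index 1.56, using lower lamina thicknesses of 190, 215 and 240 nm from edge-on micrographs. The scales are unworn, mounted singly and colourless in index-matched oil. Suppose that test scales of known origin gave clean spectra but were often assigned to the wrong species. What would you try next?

Model answer. Pigment is the obvious suspect, but scales that lose all colour in oil have too little to confuse the matching.

The weaker link is that real observations are being matched to references that exist only as calculations. An idealised model can draw the right curve in the wrong place. When it does, every specimen is displaced alike, and a search for the closest match returns confident but incorrect answers.

Here the references come from thickness, while the unknowns come from the spectrometer. If the unknowns read about 25 nm too thick, the first species will pass for the second, and the second for the third. I would therefore see whether the mistakes run towards thicker laminae.

That direction is known from experience. Measured lamina peaks and troughs can lie 40–80 nm redward of those calculated from sections, as though the film were 20–25 nm thicker. The cause is unknown, and neither tilt nor metal coating accounts for it. Results differ between labs, so I would test for it by pairing spectra with sections in all three species, taking at least twelve thickness readings across three scales of each. After allowing for the illumination cone, I would fit one thickness offset, rebuild the references with it, and check the assignments on specimens excluded from the fit.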